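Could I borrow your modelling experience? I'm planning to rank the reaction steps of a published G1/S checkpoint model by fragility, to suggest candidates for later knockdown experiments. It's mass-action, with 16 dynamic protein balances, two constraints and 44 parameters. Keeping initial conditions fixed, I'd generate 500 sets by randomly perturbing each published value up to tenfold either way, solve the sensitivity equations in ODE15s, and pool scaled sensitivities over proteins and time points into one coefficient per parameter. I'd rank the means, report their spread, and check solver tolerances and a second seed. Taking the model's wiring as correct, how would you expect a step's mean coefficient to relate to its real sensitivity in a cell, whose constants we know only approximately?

Picture a cell approaching S phase. It runs on one set of constants, and from minute to minute control passes from cyclin accumulation to inhibitor removal and E2F release. Its sensitivity to a step depends on which of these is limiting at the time. Your mean pools those moments over 500 hypothetical cells, so it describes how influential a step tends to be given the wiring.

I did wonder whether the tenfold range could decide the result. Some of your simulated cells will stall and others will rush through the transition, so a step could matter in one and be idle in another. To overturn the broad ranking, though, changing the width would have to reverse severalfold differences across much of the ensemble. In a mass-action network, the same synthesis, degradation and conservation relationships set the main protein pools in every draw. I would expect the width to alter magnitudes and shuffle neighbours much more readily than it exchanges the top and bottom groups. The spread you plan to report should expose any high mean that rests on a few cells poised at a threshold.

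The other limit is that your real cell need not be average. With 500 sets, the standard error is only about a twenty-second of the standard deviation, so a second seed may reproduce a mean closely even when individual sets differ widely. It is the spread across sets that reflects your uncertainty about the cell. That matters for closely ranked steps, but much less for those that stay high in most draws.

Taking the wiring as correct, I would expect a useful positive relationship in rank, with only loose numerical agreement. Steps with consistently high coefficients are likely to be sensitive in the cell, consistently low ones are likely to be robust to small changes, and the middle order will be uncertain. Your plan is a reasonable way to choose a top group for knockdown, though the coefficients will not predict the size of each knockdown's effect.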